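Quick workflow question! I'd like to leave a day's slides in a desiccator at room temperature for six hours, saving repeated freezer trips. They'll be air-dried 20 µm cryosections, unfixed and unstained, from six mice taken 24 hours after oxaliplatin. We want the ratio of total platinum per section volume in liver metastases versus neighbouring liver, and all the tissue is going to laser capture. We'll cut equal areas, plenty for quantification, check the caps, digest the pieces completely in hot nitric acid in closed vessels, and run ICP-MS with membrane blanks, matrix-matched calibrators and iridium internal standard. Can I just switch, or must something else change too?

The quantity being measured is total platinum, so six hours at room temperature matters only if platinum atoms leave the tissue, arrive from elsewhere or move between metastasis and liver. Proteins and RNA may deteriorate, and oxaliplatin products may change their ligands, but complete digestion in hot nitric acid followed by ICP-MS erases those distinctions anyway.

Suppose I get a clear difference between metastases and neighbouring liver. Could the wait have manufactured it? These platinum species are not volatile at room temperature, and nothing is being fixed, stained or rinsed, so neither tissue has a route for selective loss. The two might shrink differently as they dry, but the sections are air-dried in either workflow and attached to their membrane, and the volume comes from the captured area and the 20 µm cutting thickness. Further water loss would affect a weight, which is not the denominator here. A closed desiccator is an implausible source of platinum, and the membrane blanks cover background. Lost pieces could skew the ratio, but the caps are being inspected, while matrix-matched calibrators and iridium address differences in instrument response.

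Suppose the ratio instead comes out near one. I would wonder whether diffusion had flattened a real difference. Yet by 24 hours after dosing much of the retained platinum is bound to macromolecules, and even the unbound portion needs liquid water to travel across a section. Condensation could supply that water, but a desiccator keeps it away, and fewer trips in and out of the freezer mean fewer chances for moisture to settle on cold slides. Dryness also largely halts the autolysis that might blur the boundaries used for dissection. Too little signal is not a credible explanation either, since the areas are ample for quantification.

I cannot find a plausible way for this holding period to create or conceal a difference in total platinum, and a separate storage comparison would spend tissue and instrument time with little prospect of changing the decision. Go ahead and keep the day's slides in the desiccator, with the rest of the workflow as it is.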